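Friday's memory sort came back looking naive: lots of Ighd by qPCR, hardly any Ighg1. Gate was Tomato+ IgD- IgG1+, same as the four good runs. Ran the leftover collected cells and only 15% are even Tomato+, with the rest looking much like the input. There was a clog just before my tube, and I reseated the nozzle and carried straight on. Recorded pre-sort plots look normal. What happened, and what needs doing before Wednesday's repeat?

The drop delay was almost certainly wrong after you reseated the nozzle. That shifts the breakoff, so the sorter identifies the right cells but charges the wrong drops. You get normal plots and a tube resembling the input, which explains the Ighd. A residual clog spraying waste into the tube could do the same, and would show as fanning side streams. Ask the core whether Friday's log shows a breakoff change.

Leave the gate and staining alone, discard Friday's data and warn anyone who sorted after you. Before Wednesday, have the nozzle sonicated and its seal checked. On the day, let the stream stabilize, rerun the drop delay with Accudrop or equivalent, check side stream aim and turn on breakoff monitoring. Repeat those steps after any clog, with a fresh collection tube.

Filter cells through 35 µm mesh just before loading, at around 10 million per ml in buffer with 1 to 2 mM EDTA. Before spending memory cells, sort a few thousand from a more plentiful minority population, such as total Tomato+, and rerun them, looking for at least 95% purity. Naive B cells are a poor test because even random drops contain plenty. If purity still fails, have the core swap the nozzle or move you to another sorter.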